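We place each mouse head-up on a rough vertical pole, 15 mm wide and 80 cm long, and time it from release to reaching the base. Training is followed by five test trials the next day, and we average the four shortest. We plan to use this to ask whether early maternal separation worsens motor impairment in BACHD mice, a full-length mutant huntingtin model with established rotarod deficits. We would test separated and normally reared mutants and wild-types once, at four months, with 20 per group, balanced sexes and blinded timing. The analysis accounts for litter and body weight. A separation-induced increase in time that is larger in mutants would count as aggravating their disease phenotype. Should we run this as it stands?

Your design covers several obvious problems. BACHD mice tend to be heavy, but you account for weight, and you also handle litter, sex and observer bias. Four groups let you test the interaction directly, and one age is enough for a claim about that age.

The stopwatch, however, records only how soon a mouse arrives at the base. A capable mouse turns, grips and climbs down under control. An impaired mouse may do that slowly, but it may instead fail to turn, slide or drop part of the way, and arrive sooner. Worse motor function can therefore move your number in either direction, though some labs find faster times in impaired mice and others do not. A rough surface helps with grip, but does not guarantee that a heavy, poorly coordinated mouse will hold on for 80 cm. Keeping the four shortest trials would preferentially retain any slides, and adjusting for weight cannot recover how the animal descended. The rotarod deficit does not resolve this, since losing grip worsens a rotarod score but can improve a pole time.

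A longer time is also ambiguous. Your clock includes hesitation at the top and pauses on the way down, and both maternal separation and the BACHD genotype can alter anxiety and motivation. Extra freezing in separated mutants could give exactly your predicted interaction with no further motor loss. Training and dropping the slowest trial reduce occasional hesitation, but would not remove a consistent group difference.

I cannot tell how often either behavior will occur in your mice, but one could hide or reverse a real aggravation and the other could mimic it. Total time would leave you unable to distinguish them afterward, whereas both are visible during the same trials.

So keep the cohort and schedule, but change the scoring before you run it. First, film all five trials and score them blind for failed turns, slides and falls, using a predefined scale that ranks these as poor performance however quickly the mouse arrives. Second, for controlled descents, time turning and active descent separately from immobility. Conclude that separation aggravates motor impairment only if its larger effect in mutants appears in loss of control or in slower active movement.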